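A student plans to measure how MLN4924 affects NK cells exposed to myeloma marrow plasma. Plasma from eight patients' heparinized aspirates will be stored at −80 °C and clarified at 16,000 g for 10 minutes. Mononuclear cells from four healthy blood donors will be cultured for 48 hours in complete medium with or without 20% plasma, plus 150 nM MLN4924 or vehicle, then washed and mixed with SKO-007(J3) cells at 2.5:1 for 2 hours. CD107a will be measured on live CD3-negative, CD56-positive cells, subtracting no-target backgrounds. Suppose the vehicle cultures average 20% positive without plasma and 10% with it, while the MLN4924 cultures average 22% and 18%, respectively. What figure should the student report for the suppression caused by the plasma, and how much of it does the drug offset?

Plasma lowers degranulation from 20% to 10%, a fall of 10 percentage points, or 50%. With MLN4924 the fall is from 22% to 18%, or 4 points, so the drug offsets 6 points after allowing for its own 2-point effect.

Could any human plasma do this? Healthy plasma contains IgG and TGF-β and might also suppress, so calling the effect myeloma-specific would require similarly prepared healthy marrow plasma. However, the question is how much this plasma suppresses, which the plasma-free cultures measure whatever the responsible ingredient.

The figures therefore hold: report 50% suppression (10 points), with MLN4924 offsetting 6 points, or 60% of that loss.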